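Dear colleague,

A gas autoradiography detector has the task of locating radioactive grains in a resin section, and shows each as a bright spot. Unfortunately, dust and air pockets also produce spots, probably by building up charge and discharging. Someone who counts them all reports grains that were never there.

I mention it because a simple mark seldom has just one possible origin, and a specimen that is richer in the other sources gets a bigger undeserved bonus.

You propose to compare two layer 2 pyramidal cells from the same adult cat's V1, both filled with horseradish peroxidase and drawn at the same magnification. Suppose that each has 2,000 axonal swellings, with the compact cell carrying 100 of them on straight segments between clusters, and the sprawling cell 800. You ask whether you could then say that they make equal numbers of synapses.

You too would be counting marks without knowing what made them. Your grains are synaptic boutons, and your air pockets are any other lumps in the axon. If one cell has more of those, a tie in swellings would conceal a difference in synapses.

The detector can't tell us which cell that is, but the anatomy can. On the linking segments of these neurons, little more than half of the swellings form synapses. The remainder have mitochondria inside and no vesicles. In clusters, you can trust almost every one. Your sprawling cell would therefore be getting the bonus.

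Please convert the compartments separately, at about 1 for clusters and 0.55 for links. You would get some 1,955 synapses for the compact cell and 1,640 for the sprawling one. Then try 0.4 and 0.7 for the links, and give the resulting ranges, 1,940–1,970 and 1,520–1,760, beside your estimates.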